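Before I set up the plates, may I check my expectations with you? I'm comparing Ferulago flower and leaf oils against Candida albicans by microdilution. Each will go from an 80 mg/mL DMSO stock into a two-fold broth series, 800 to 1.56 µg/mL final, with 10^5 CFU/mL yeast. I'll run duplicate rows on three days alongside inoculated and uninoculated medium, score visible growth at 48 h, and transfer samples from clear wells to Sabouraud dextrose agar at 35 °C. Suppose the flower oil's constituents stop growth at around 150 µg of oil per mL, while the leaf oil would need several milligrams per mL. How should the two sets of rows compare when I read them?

Let me work down the series. Your wells will hold 800, 400, 200, 100, 50 µg/mL and so on to 1.56. A threshold near 150 falls between the third and fourth wells, while several milligrams per mL is well beyond the top of the range.

Could the DMSO be adding to the inhibition? Going from 80 mg/mL to 800 µg/mL is a hundredfold dilution, so the top well has about 1% DMSO, and the 200 µg/mL well that sets the flower endpoint has only 0.25%. Candida generally needs several percent before its growth is substantially held back, so neither amount will clear a well at 48 h. The leaf rows carry the same solvent concentrations too, so growth in their top wells will demonstrate that on the plate itself.

The agar transfers will then tell you whether the clear wells were killed or merely inhibited, which the growth threshold alone doesn't predict. Only the flower rows should have any to transfer.

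So expect the flower rows to be clear at 800, 400 and 200 µg/mL, with growth from 100 downward, giving an MIC of 200 µg/mL, give or take the usual one dilution between days. The leaf rows should grow in every well, and you would report their MIC as greater than 800 µg/mL.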